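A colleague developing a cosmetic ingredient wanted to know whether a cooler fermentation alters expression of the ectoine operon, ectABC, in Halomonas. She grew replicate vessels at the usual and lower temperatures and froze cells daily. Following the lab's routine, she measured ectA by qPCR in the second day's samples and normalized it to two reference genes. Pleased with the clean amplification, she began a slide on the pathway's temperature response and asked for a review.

That slide would credit three genes with the behavior of one gene on one day. An unchanged ectA could hide a drop in ectC, and an increase could accompany a decrease downstream. Co-transcription allows this, since an operon can contain extra promoters and its RNA need not decay evenly. Clean amplification has no bearing on whether ectA is typical.

She should label the present result as ectA on day two, then assay ectA, ectB and ectC separately across the frozen series. Each gene needs its own fold-change curve and confidence intervals, viewed against ectoine per cell and growth in those vessels.

To check agreement directly, she can subtract the ectA Cq from the ectC Cq within each sample and test whether cooling shifts that difference, then repeat for ectB. This removes reference-gene error. Finding one gene significant and another nonsignificant would not establish a difference.

There is little evidence on how commonly operons split this way, and hers may not. If the three move together, ectA can serve for future cooling runs in this strain. Otherwise, the slide needs all three.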